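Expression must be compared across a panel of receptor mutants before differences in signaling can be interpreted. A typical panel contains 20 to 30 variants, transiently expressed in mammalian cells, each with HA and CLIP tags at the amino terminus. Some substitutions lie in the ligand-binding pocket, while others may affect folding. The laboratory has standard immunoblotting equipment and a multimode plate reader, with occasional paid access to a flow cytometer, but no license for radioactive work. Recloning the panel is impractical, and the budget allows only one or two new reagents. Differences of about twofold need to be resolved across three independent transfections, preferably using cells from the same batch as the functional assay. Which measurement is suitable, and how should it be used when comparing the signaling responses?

Measure surface expression with an impermeant CLIP dye, such as CLIP-Surface 547. Labeling is independent of the binding pocket and excludes trapped receptor, whereas HA blots include intracellular protein and can underreport mature forms.

Split each transfection between the signaling assay and triplicate wells of a coated black plate. Label with 5 µM dye for an hour at 37°C, wash three times, subtract mock-transfected background, and normalize to Hoechst and wild type. Check first that the reader resolves twofold differences, and use flow cytometry if it cannot.

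In each experiment, titrate wild-type DNA, keeping total DNA constant with empty vector. Compare each mutant's potency and maximum response with wild type at matching surface expression. Simply dividing response by expression misleads because signaling saturates. Mutants barely above background cannot be classed as signaling defective.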